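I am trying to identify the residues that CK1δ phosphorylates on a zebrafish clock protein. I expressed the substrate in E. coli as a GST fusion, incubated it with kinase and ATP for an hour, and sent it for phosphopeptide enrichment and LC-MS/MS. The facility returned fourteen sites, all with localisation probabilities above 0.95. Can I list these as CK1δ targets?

Not yet, because substrate from bacteria can show phosphosites without added kinase, whatever their scores. Incubate the same batch with ATP, with and without CK1δ, at least in triplicate, and use identical digestion, enrichment and MS. Replication matters because background sites surface in some runs and vanish in others. Compare peak areas across every run, normalised to a spiked standard, and attribute only sites that rise reproducibly above the controls. Some laboratories see more background than others, so let these controls show how much you have.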